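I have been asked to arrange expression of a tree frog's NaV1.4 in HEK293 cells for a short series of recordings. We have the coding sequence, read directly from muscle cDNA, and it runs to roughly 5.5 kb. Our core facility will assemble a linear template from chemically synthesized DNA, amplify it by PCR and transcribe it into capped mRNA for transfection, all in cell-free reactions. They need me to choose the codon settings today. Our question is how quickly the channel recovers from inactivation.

I will request ordinary codon optimization for human cells and let the facility proceed.

A long frog sodium channel gene does give me a reason to pause. Such genes can delete or rearrange while being propagated in *E. coli*, and routine optimization does not always stop that. If I were facing that problem, I would have the gene rebuilt to share as few bases as possible with the original while keeping the protein.

But that trouble needs the DNA to be copied in growing bacteria, where cells with damaged plasmids can take over a culture. Our template goes from chemical synthesis through PCR to transcription without entering a bacterium. Pushing the sequence as far as possible from the native one would address a risk we do not have. What I need from the codons is good translation in human cells, which is what the standard optimizer aims for.

My steps are as follows.

1. I will check that the reference contains a complete reading frame, and resolve any ambiguous base calls.
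2. I will run the human optimization, translate the result and confirm that every amino acid matches the reference.
3. I will ask the facility to include its usual transcription promoter, untranslated regions and poly(A) tail.
4. I will have the template checked for size and sequenced in full, since assembly and PCR can introduce errors of their own.
5. I will confirm that the mRNA is full length before transfecting it.
6. I will record from mock-transfected cells in the same sessions, to distinguish the frog channel's current from background.
7. Once currents are clearly above background, I will measure recovery with paired pulses at increasing intervals.

We are studying the protein's gating, so losing the native codon usage is acceptable. I can send the standard settings this afternoon.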